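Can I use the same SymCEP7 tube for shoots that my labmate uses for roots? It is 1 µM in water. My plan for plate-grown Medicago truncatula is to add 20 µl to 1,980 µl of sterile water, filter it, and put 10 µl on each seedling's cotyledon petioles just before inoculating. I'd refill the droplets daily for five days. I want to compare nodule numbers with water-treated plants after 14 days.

Keep that step of adding 20 µl to 1,980 µl, because it gives you the right dose. It is a hundredfold dilution, so your seedlings will receive 10 nM, within the 10 pM to 10 nM range that increases nodule number from the petioles.

Sharing a tube goes wrong when the root solution reaches the shoots at full strength. On Medicago plates, 1 µM applied to petioles leaves plants with fewer nodules, and cutting it only to 100 nM produces no detectable effect. Neither applies to your recipe, where the 1 µM tube is simply a stock. Your labmate should carry on using it undiluted on roots, from about 48 hours before adding rhizobia.

You don't need to copy that lead time. Petiole treatment works without pretreatment as long as it starts no later than inoculation, and yours starts just before.

So yes, borrow the tube and run the experiment as you describe. Refill the droplets to 10 µl for the five days, and make your usual comparison with the water plants on day 14.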